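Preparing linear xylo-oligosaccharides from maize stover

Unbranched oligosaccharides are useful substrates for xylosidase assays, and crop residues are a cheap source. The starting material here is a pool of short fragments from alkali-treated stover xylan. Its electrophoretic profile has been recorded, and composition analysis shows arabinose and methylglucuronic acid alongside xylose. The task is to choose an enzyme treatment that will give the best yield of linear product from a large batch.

The usual first choice is GH62 for arabinose plus GH115 for methylglucuronic acid, both in excess. However, when these decorations occupy consecutive xyloses, both enzymes can fail. Adjacent arabinoses can also withstand GH62, so longer incubation may leave the yield unchanged. GH51 can remove arabinose in either setting.

Before scaling up, review the likely linkages, caps and neighbours. Digest small portions separately with GH62 and GH51, including an isolated-arabinose activity control, and compare them with untreated material. Peaks moved only by GH51 suggest crowding. If these are present, use GH51 first, then test whether GH115 removes the remaining acid. Peaks moved by neither may lack arabinose or carry a xylose cap. Try a cap-removing GH3 xylosidase, although it too might be hindered.

Accept the process when its products migrate with linear standards, and identify survivors by tandem mass spectrometry or NMR. Evidence for this pattern is narrow and varies among laboratories, so first test your enzyme lots on known isolated and adjacent substitutions.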